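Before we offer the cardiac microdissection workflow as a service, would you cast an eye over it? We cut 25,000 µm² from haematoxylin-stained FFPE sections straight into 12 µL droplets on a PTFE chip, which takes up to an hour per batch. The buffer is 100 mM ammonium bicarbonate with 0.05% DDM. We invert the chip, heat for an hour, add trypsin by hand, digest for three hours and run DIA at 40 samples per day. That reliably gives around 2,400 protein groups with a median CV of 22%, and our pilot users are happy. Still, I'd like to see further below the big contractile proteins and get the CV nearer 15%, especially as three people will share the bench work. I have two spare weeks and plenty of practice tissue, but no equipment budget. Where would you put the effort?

The workflow is sound, and I'd put most of the effort into droplet volume, buffer and digestion consistency. A CV near 15% is plausible if preparation dominates the variation, but expect only modest gains in depth.

1. Spend two days locating the variation. Compare six injections of pooled digest with six adjacent cuts per operator. If the pool already gives close to 20%, prioritise acquisition. Plot signal against collection order and chip position too.

2. Control evaporation. Your first droplet waits up to an hour longer than your last. Try collecting into water, letting every position dry, then adding buffer to all together and checking that the tissue is covered. Heat in a sealed, humidified chamber.

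3. Try plain 25 mM TEAB. Ammonium bicarbonate decomposes on heating, and hanging droplets tend to give more identifications with dilute buffer and no DDM. PTFE probably leaves little adsorption to prevent, while detergent lowers the surface tension holding the drop. This varies between labs, so compare your buffer against 25 mM TEAB with and without 0.05% DDM, on five matched cuts each, searched separately.

4. Standardise enzyme addition. Cool for a fixed time, then dispense 2 µL from one master mix, since smaller volumes magnify operator differences. Compare your current digest with about 10 ng each of Lys-C and trypsin, for one hour, three hours and overnight at 37 °C. Keep a longer digest only if missed cleavages and CV improve.

5. Test extraction. If you heat below 90 °C, try 90 to 95 °C to reverse more crosslinks. Start with 40 minutes, extending to 60 to 90 only if it helps. Use capped low-bind tubes, keeping the DDM, if the droplets won't survive it.

6. Look for depth in the acquisition. Try narrower DIA windows where precursors are crowded, and a library from gas-phase fractionation of pooled heart digest. Running 20 samples per day could be a premium option. Skip myofilament depletion, which is impractical in such small fixed samples.

Screen these changes until the middle of week two, then have all three people run the best combination on two separate days. Compare CVs on the same proteins, because newly detected weak ones can make a better method look worse. Save aliquots of the pooled digest and a reference block as controls for every service batch.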